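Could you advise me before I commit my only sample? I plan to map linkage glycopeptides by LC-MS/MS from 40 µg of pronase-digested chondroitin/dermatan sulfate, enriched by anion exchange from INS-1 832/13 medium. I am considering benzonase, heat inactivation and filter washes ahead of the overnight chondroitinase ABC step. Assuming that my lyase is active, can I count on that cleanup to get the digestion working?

Yes, in this material the cleanup restores digestion. Without it, co-purified nucleic acids can inhibit the lyase, leaving mainly octasaccharides that a hexasaccharide search misses.

Give your sample 40 mU benzonase in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2 for 2 hours at 37 °C. Heat-inactivate, spin briefly, and wash the supernatant three times with water on a 10 kDa filter before adding lyase. Some longer remnants can still survive, so search from six through fourteen sugars, allowing for sulfation and sialylation.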